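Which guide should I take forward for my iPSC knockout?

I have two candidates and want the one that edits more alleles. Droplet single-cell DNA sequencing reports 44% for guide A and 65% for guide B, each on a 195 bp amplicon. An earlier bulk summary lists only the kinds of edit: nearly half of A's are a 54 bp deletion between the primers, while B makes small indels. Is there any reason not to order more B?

Choosing B now could mean discarding the better guide. Short droplet amplicons can undercount deletions over about 40 bp even with both primer sites intact, and A's deletion leaves only 141 bp. Its 44% may represent little more than its small indels.

Bulk-sequence both populations. For each, multiply the edited fraction by one minus the long-deletion share of edits, and expect an unvalidated amplicon to report about that. Evidence for this bias is slim, so compare the indel-length histograms too. If only the long deletion is depleted, rank the guides on bulk editing.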